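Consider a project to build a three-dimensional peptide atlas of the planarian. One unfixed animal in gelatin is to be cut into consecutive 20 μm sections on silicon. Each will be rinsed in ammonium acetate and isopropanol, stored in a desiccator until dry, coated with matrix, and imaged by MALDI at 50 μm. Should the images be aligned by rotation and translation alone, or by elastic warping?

Both methods assume that each slice remains one continuous piece. Yet between cutting and measurement, these weak slices must give up the liquid that fills them. When a fine network dries in air, the retreating liquid draws its walls together, and if the network is stuck to a rigid support, it may relieve the strain by splitting.

Here the network is unfixed tissue and the support is silicon. Rinsed planarian sections crack on desiccation, probably through this capillary stress, and each can crack differently. Rigid alignment would leave false breaks in the nerve cords, while warping could bend sound anatomy to close them. Neither would restore lost fragments.

The alignment problem must therefore be tackled at the bench. Nitrogen also cracks these sections, and 50 μm sampling does not hide the damage. Supercritical CO₂ drying minimizes it while preserving detectable, localized neuropeptides. Each section passes from its 30 s isopropanol rinse, without drying, into about 10 ml of isopropanol in a critical point dryer. A slow fill with liquid CO₂ is followed by a 4 min purge and 4 min above 1200 psi and 31 °C. The warm chamber is bled slowly to 550 psi and vented. Exclude any section whose photographs show tissue loss, align the rest rigidly, and add warping only for the smooth distortion that remains.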